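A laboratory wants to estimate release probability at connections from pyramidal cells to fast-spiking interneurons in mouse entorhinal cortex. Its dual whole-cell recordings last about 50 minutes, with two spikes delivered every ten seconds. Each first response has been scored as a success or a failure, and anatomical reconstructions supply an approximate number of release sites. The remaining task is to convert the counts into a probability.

With N independent sites sharing release probability p, the failure fraction is F = (1 − p)^N, giving p = 1 − F^(1/N). Pooling every sweep assumes that p stays constant.

That assumption can fail. At rat layer 5A pyramidal inputs to fast-spiking cells, presynaptic dialysis apparently raises p without any added chelator. Amplitudes almost double within 20–30 minutes, while failures and paired-pulse ratio drop. Equivalent layer 2/3 inputs hold steady, so entorhinal connections need their own check.

Calculate F separately for the first and last ten minutes, keeping recordings whose access resistance stays within 15%. Concentrate on initially unreliable pairs.

However, observed failures include undetected releases, so postsynaptic growth can also lower F. Write amplitude as A = N × p(t₁) × q(t₂), where q is quantal size and t₁ and t₂ run from presynaptic and postsynaptic break-in. Both clocks advance together, so separating them requires resetting one. After at least 45 minutes, replace only the pyramidal cell, and in other recordings only the interneuron. Renewed drift implicates the replaced side.

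Report early and plateau estimates on that clock. Early ones probably better reflect undisturbed release.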